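"The stimulus failed" is the hasty reading when dissected fly brains show little activity-driven gene expression after an hour in potassium chloride. An hour suits stimulation by light or heat, but this response takes nearer 90 minutes. Nobody knows why.

"The animal cannot learn" is equally hasty when a rat takes nicotine without favouring the lever that supplies it. Some such rats discriminate later, perhaps because rising effort per dose makes accuracy worthwhile. Both verdicts hold a slow case to a fast case's schedule.

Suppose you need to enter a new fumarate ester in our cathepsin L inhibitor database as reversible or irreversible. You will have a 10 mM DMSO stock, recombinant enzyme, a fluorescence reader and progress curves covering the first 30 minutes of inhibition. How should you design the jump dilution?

The entry depends on when you stop waiting, and an unfinished conversion is easily mistaken for an impossible one. Prompt inhibition resembles the rat's early drug intake, which leaves the later outcome open. Diluting too soon, like harvesting the brains too soon, misses that outcome and yields a false "reversible".

Mild Michael acceptors can inhibit within 30 minutes but require hours to become irreversible, probably because the covalent step is slow. Do not time the preincubation from progress curves.

1. Incubate 100 nM enzyme with 500 nM ester for 1 and 12 hours.
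2. Age vehicle controls and known reversible and irreversible inhibitor controls for each duration.
3. Dilute 100-fold into substrate at about five times Km.
4. Divide each final rate by its matching vehicle rate.
5. Enter substantial, stable recovery as reversible, negligible recovery at both times as irreversible on that timescale, and recovery falling towards zero as provisional slow inactivation. Record both times.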